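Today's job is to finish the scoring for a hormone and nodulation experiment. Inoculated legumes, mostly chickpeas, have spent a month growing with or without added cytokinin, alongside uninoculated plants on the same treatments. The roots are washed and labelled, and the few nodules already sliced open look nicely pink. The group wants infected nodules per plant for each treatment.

I cannot take that pinkness as proof. Cytokinin can make chickpea form pseudonodules that mature pink, complete with peripheral vasculature, yet hold no rhizobia. They would inflate the treated counts. I will section structures of every colour through the middle and stain with 0.05% toluidine blue at pH 4.4. Only those whose large central cells have dark purple contents will count, since stained walls prove nothing. The evidence for this colouring is slim, so I will compare my uninoculated, hormone-treated roots with inoculated, hormone-free ones first.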